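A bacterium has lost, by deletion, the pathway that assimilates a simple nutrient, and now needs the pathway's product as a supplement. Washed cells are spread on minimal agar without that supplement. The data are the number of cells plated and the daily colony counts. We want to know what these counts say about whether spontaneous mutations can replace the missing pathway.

A colony requires a mutant both to arise and to grow visible. At substrate concentration S, roughly:

Expected colonies = N × f × P(S).

Here N is the number of cells, f is the mutant frequency, and P(S) is the chance of becoming visible in time.

Visibility takes about 20 doublings, so an eight-day incubation requires doubling about every ten hours or faster. If the substitute enzyme limits growth, then approximately:

Growth rate = maximum rate × S/(K + S).

A borrowed enzyme often has a high half-saturation constant, K. At concentrations chosen for the native pathway, P can therefore be nearly zero, and increasing N achieves little. Raising S can lift mutants over the threshold. It might also allow slight parental growth and further mutation, although that contribution is unproven.

It follows that you should vary S first. Plate about 10⁷ washed cells at each of several concentrations, from standard to the highest the wild type tolerates, and wait at least eight days. Report zeros only for the concentrations tested. Expect no rescue if another step limits growth or no suitable enzyme exists.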